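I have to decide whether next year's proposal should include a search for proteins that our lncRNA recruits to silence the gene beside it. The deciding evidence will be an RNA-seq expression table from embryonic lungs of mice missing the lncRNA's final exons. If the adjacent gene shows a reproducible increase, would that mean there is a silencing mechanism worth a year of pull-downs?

That increase would tell me what the allele does, assuming good controls. The pull-downs depend on a bigger claim, that the normal RNA silences the gene, and the table can't get me there. Deletions can generate transcripts that wild-type animals never make. In embryos with two Hotair exons removed, transcription overshoots its usual ends on both strands and gets as far as the divergent Hoxc11. If my line does that, I could spend a year hunting for a repressor that doesn't exist.

So the proposal has to wait for a look at the reads across the locus. I need lungs of equivalent stage and dissection, with the linked background controlled. The libraries must preserve strand, and ideally come from rRNA-depleted RNA, because a blank polyA track could miss an extension.

I'll view uniquely aligned coverage for both genotypes, through the genes on either side. Using wild type, I'll find the boundaries of every transcript on each strand, down to weak unannotated ones, and pick out those that start in retained DNA and stop in the missing segment. The key question is how far they travel in the mutant. I'll put numbers on that with stranded counts in windows shared by the alleles, particularly between breakpoints and neighbors. Any continuous-looking signal gets a de novo assembly, followed by strand-specific RT-PCR to confirm that it bridges the deletion and reaches the gene.

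If a sensitive search is clean, readthrough becomes improbable, and I'll propose separating the RNA's role from that of the deleted DNA before any protein work.

If mutant-only transcription arrives at the gene, it may account for the increase, although real regulation could still exist. In that case I'll present the increase as an allele effect, postpone the pull-downs, and make the first aim a restored terminator, asking whether it removes both the extension and the increase.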